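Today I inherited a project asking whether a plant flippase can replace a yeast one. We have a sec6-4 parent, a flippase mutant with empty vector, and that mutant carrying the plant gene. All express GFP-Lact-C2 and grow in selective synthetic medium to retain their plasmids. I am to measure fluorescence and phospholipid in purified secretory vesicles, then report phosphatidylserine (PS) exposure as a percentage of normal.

Simply dividing by the parent could make an inactive plant protein look respectable. Some fluorescence accompanies vesicles even when they contain no PS, perhaps two-thirds of the normal reading after growth in synthetic medium. On that baseline, a strain reading 80% would have only about 40% of normal exposure.

So I need a fourth strain, sec6-4 cho1Δ with the probe and empty vector, to show me where zero PS lies. It requires about 1 mM ethanolamine, which I will give to all four. It must grow in our selective medium, since a rich-medium value would probably be too low and the two-thirds estimate is only tentative.

For every preparation, I will take fluorescence per phospholipid around the vesicle peak and compute (strain − cho1Δ) / (parent − cho1Δ). Rescue means that the plant gene lifts this above the empty-vector mutant. I will need independent repeats because these differences will be noisy, and overlapping parent and cho1Δ readings would leave me without an answer. My report should note that equal background and linearity remain assumptions.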